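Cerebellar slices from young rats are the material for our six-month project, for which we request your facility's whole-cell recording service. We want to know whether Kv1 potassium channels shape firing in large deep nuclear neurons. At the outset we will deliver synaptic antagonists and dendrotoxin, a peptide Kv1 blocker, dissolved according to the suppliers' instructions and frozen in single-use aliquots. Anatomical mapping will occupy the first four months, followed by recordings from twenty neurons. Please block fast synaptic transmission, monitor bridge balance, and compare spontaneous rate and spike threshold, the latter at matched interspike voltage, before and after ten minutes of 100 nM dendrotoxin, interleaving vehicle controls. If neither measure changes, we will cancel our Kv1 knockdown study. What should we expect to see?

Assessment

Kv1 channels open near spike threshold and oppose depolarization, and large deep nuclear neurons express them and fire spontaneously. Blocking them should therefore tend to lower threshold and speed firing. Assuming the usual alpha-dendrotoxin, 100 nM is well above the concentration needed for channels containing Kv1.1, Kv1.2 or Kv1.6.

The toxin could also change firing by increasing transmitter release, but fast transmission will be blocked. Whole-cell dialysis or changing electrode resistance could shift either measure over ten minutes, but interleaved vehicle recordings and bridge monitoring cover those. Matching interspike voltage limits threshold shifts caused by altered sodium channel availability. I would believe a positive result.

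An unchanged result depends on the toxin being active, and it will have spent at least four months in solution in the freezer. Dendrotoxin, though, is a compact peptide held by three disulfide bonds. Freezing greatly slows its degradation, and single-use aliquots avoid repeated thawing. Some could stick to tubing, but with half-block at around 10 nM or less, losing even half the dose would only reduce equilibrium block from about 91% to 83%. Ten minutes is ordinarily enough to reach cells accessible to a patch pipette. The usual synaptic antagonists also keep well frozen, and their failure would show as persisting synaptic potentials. The toxin, however, has no such independent sign of failure. My calculation also assumed that half the dose survives, and I have no measurement to put a floor under that figure. How would I distinguish spent stock from neurons that make little use of Kv1? As the plan stands, I could not.

Whether the stock really fades cannot be settled from its disulfide bonds. It has been found experimentally that properly frozen aliquots may lose activity in a matter of weeks. This is sparsely documented, but it matters when a null obtained after four to six months would end a project.

Please supply freshly dissolved toxin once the mapping is complete, keeping each batch for no more than about four weeks. Before accepting a null, show that it raises spontaneous inhibitory currents in Purkinje cells with the antagonists omitted. I am moderately confident that active toxin will speed firing a little and lower threshold by a few millivolts, while the old aliquots might show little or nothing.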